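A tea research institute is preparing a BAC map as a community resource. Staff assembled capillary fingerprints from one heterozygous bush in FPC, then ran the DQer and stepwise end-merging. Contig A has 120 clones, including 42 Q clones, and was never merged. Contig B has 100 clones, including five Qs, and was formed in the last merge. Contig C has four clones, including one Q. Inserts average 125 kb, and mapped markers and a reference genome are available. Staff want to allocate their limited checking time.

Contig A still carries 42 questionable (Q) clones after DQing, and that detail should guide the work.

**Question 1. Which contig deserves attention first, and why?**

Contig A does. Dividing Q clones by total clones gives 35% for A, 5% for B, and 25% for C. Values above roughly 20%, or double the map average, warn of chimerism, although C is discounted because it is tiny and has only one Q. B's late merge makes it the tempting choice. However, strong band sharing can join unrelated regions in the stringent first build, and the DQer's stricter retries can leave both the join and its Q clones in place. Staff should rank the whole map this way and add contigs with conflicting linkage groups, taking Q-rich conflicts first.

**Question 2. What evidence would justify breaking it?**

Only independent anchors would. Staff should align repeat-masked BAC ends from across A to the reference, accepting unique, consistently oriented pairs no more than about 250 kb apart. At least two clones on one chromosome and two others on another identify a chimera. Distant clusters can expose a false join within a chromosome. One discordant clone calls only for its removal or a corrected marker assignment, while allelic clones aligning to the same interval indicate haplotypes.

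**Question 3. If A is confirmed as chimeric but holds at 1e-60, how should staff finish the job?**

They should divide it manually according to the anchors and verify that each part belongs to one region. A stricter rebuild is worth trying, but it may leave most such chimeras intact. They should also anchor some late merges, such as B, and a random set of low-Q contigs. The Q warning has not held up equally in every laboratory, so comparing confirmation rates in the high-Q and random sets will show whether tea needs a different threshold or a wider search.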